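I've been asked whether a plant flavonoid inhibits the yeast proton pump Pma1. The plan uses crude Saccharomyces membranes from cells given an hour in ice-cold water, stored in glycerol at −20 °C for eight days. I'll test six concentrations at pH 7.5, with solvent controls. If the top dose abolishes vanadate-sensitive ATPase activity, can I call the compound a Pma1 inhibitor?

I'm assuming that my target will still work after storage. Freezers preserve bulk more dependably than function, and what stays active may be an unrepresentative remnant. Some virophages, small viruses dependent on giant ones, reportedly lose infectivity when frozen as free particles, for no known reason, leaving a useless stock.

My membranes could be just such a stock, except that surviving ATPases would disguise the failure. The flavonoid might inhibit those, and I'd assign it the wrong target.

For Pma1, the hour without glucose costs about 80% of the activity, and frozen storage about half, glycerol or not. After both, the whole vanadate-sensitive signal can be oligomycin-sensitive background, so I couldn't make the claim.

I'll use unstarved cells and assay their membranes the same day. At every flavonoid dose I'll include wells with 40 µM oligomycin and wells with 400 µM vanadate. The gap between those two rates measures Pma1, and that gap must shrink before I call anything an inhibitor.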